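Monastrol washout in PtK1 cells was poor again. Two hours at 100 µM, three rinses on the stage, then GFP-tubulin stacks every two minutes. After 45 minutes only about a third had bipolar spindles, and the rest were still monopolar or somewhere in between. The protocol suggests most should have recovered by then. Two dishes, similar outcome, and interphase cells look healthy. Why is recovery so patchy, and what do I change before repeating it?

My best bet is residual monastrol. Three rinses on the stage can leave a fair amount behind, and starting from 100 µM, even modest carryover slows pole separation. Cooling and imaging light are the other two suspects, and healthy interphase cells don't exclude either, because mitotic cells are more sensitive.

1. Improve the washout first. Do five or six nearly complete exchanges of 2 to 3 mL for a 35 mm dish, using complete medium, then another after five minutes to remove drug leaving the cells. Pipette gently at the edge and check that the glass-bottom well actually exchanges, since it traps liquid.
2. Check the temperature in the medium itself. Open-lid rinses and an unheated immersion objective can leave cells several degrees below the set point, slowing spindle assembly. Keep washes at 37 °C, warm the objective, and use HEPES-buffered medium if you have no CO2 supply.
3. Reduce the light. Stacks every two minutes can delay mitosis if exposures are heavy. Start with five to seven planes every five minutes at the lowest usable power, and find cells by transmitted light.

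To separate these in one session, wash two dishes thoroughly. Return one to the incubator and image the other on the stage, leaving some fields unilluminated. Score both at 45 minutes, and again at 75 to 90. If everything recovers, your changes have solved it. If only the incubator dish does well, the problem is stage temperature or pH. If only the imaged fields lag, it is light.

Count cells that have reached anaphase or divided as recovered, or you will miss the fastest ones. Also check your existing movies for spindles tilted out of the focal plane, which can look monopolar in projection.

If even the incubator dish recovers poorly, try 50 µM for one hour, confirming that it still gives monopoles, and recheck the stock concentration. If most cells are bipolar by the later time point, simply extend your recovery window.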